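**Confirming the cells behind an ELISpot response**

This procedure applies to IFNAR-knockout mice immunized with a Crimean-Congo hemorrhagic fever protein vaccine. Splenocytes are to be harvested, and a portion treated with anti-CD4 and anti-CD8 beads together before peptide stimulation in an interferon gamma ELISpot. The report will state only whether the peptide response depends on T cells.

1. Split each spleen into a mock-depleted portion and a portion depleted of both subsets. This paired comparison directly tests the claim, and the mock treatment controls for handling losses.
2. Confirm that the claim concerns only the signal in the plate. Separate CD4 and CD8 groups are needed when survival of infected animals might be used to dismiss T cells. With a usually survivable isolate of this virus, IFNAR-knockout mice can fare better after losing both subsets than after losing one. Laboratories differ on that result, so anyone doing survival work should check it in their own model. Here the cells are removed after harvest and no survival result is being interpreted, so combined removal is sufficient.
3. Stain a sample of each portion for CD3, CD4 and CD8, using clones that the beads do not block. Leftover T cells could otherwise make a dependent response look independent.
4. Count viable cells and plate equal starting-cell equivalents in replicate wells. Removing T cells enriches everything else, so plating equal final counts would change the number of other cells per well.
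5. Include vehicle-only wells for both portions and a mitogen control for the mock portion. The former define background, and the latter shows that the cells and detection reagents work. A weak response to a T-cell mitogen is expected after depletion.
6. Develop and count all wells with the same settings. Subtract background and compare portions within each mouse, because the mouse is the independent unit.
7. Interpret the paired difference. If substantial signal remains, review depletion purity before considering other producers. If the mock portion responds and the depleted portion falls to background, report that the response depends on T cells and close the assay without adding single depletions.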